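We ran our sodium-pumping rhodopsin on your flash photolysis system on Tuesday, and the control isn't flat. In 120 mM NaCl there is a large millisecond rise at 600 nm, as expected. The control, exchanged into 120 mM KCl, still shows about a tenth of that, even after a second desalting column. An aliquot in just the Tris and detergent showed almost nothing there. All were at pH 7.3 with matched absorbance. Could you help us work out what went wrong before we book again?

Probably nothing went wrong. My best bet is potassium itself: sodium pumps such as KR2 can pump it weakly, giving a little red-shifted O intermediate. That fits your nearly flat Tris sample and the second column making no difference. Evidence for this is mixed, so check it for your protein. There are two alternatives:

- The KCl buffer may contain sodium, which a second column would simply replenish. Check for NaOH adjustment, low-grade KCl or sodium-containing additives. Remake it in clean plastic with high-purity KCl and Tris base adjusted with HCl.
- Ionic strength may be changing the photocycle so that more O accumulates.

Next time, bring samples in old KCl, new KCl and NMDG chloride, all at 120 mM and pH 7.3. NMDG isn't pumped, so make it your control, matching its residual sodium to the new KCl. Signal only in old KCl means contamination, in both KCl samples suggests potassium, and in all three suggests a general salt effect. O amplitude alone can't establish transport, which needs a pumping assay.

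Bring NaCl for a 0.1 to 10 mM titration too, to see how much sodium would explain it, and titrate potassium at fixed sodium. Flame photometry on Tuesday's buffer could check for contamination before you book.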